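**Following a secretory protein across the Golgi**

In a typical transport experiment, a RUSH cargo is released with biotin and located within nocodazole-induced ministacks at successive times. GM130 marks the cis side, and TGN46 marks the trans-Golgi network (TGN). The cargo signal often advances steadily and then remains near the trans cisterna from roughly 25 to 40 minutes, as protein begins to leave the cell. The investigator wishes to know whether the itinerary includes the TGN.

A stationary signal cannot settle this question. Fluorescence position weights every pool by its abundance, so newly arrived cis cargo and cargo concentrating in the TGN together imitate a trans-Golgi location. Three observations are needed.

The first is a longer chase. Continue to at least 60 minutes, choosing an endpoint at which the ER is depleted and Golgi fluorescence persists. Determine whether cargo moves beyond galactosyltransferase towards TGN46.

The second is the distribution during the plateau. By immunogold electron microscopy, record the share of label in every cisterna and the morphologically defined TGN, using more than 15 stacks oriented by GM130. Distinct cis and TGN maxima reveal a misleading mean.

The third is processing. Immunoblot a soluble, furin-cleavable reporter over time. Largely intact protein in lysates with only cleaved protein in medium favours TGN transit, although post-Golgi furin makes this inconclusive alone.

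Agreement among all three justifies concluding that cargo traverses the TGN. Support comes chiefly from HeLa cells and varies among laboratories, so readers should verify the pattern in their own system.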